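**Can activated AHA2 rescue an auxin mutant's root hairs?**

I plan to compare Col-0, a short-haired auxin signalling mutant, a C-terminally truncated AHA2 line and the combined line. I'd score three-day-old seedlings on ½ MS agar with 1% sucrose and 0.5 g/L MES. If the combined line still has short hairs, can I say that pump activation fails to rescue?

**Best answer:** Those plates alone can't tell you. Truncated AHA2 acidifies that weak buffer, shortening hairs even with normal auxin signalling. On 10 mM MES it lengthens them beyond wild type. A rescue could therefore be hidden, though your mutant background remains to be tested.

Put all four genotypes on both media (pH 5.7, equal potassium) and measure mature hairs on equally old seedlings. Test genotype by buffer, with plants as replicates. If the combined line beats the auxin mutant only on strong buffer, report a rescue that depends on buffering.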